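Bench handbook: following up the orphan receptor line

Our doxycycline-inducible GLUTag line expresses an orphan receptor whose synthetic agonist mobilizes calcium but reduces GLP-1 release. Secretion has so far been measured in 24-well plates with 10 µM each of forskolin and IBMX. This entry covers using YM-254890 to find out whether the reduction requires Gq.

1. Switch the stimulus to 300 nM phorbol myristate acetate (PMA) for two hours in 1 mM glucose. YM leaves this response intact. It cuts forskolin/IBMX-evoked release even at 100 nM, so genuine rescue could resemble continued inhibition.

2. Pretreat for 15–30 minutes with the lowest YM dose that nearly eliminates agonist-evoked calcium flux, trying 100 nM first. Calcium responses to 15 mM KCl should persist, showing that the cells still respond.

3. Plate induced and uninduced cells for buffer, PMA and PMA plus agonist, each with and without YM. Confirm that PMA-only secretion is unchanged, since it is your reference.

4. Check that inhibition remains measurable, because it can be modest under PMA. Otherwise, try the less established 50 mM KCl.

5. Within each pretreatment, compute 100 × (PMA plus agonist / PMA − 1). Reproducible movement toward zero with YM implicates Gq.

6. Examine Gi/o too, since calcium flux cannot identify what inhibits release. Use overnight pertussis toxin (100 ng/mL) with a 1 µM somatostatin control. Forskolin/IBMX suits this arm.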